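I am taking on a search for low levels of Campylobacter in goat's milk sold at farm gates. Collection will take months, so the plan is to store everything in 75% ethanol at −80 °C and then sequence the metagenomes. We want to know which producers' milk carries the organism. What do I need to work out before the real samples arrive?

Metagenomic reads are drawn from whatever DNA reaches the library, and one goat cell holds thousands of times more than one Campylobacter cell. A total extract could therefore hide my target.

Selective host lysis followed by DNA digestion deserves a trial despite the ethanol. Brucella abortus in cow's milk stays detectable with HostZERO after identical storage. That doesn't establish that Campylobacter will cope, so I need a pilot.

I will spike milk far above the qPCR detection limit before adding any preservative, then store it like the samples. Using the same kit, I will extract three portions with depletion and three without, plus target-free milk and blanks. Then I will measure Campylobacter and goat copies by qPCR. This can reveal losses without telling me their cause.

If both arms lack target, I will troubleshoot storage, extraction and the assay. If depletion fails to improve the target-to-goat ratio, or leaves the target near control levels, I will use total DNA or preserve differently. If it passes both tests, I will sequence realistic spikes with blanks and adopt it if detection improves.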